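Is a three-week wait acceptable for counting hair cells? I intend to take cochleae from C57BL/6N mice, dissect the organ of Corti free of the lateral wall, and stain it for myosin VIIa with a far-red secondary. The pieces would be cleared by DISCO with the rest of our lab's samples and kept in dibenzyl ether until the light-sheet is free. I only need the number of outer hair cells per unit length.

Yes, go ahead. The storage problem to know about affects stained cochleae from pigmented mice left in dibenzyl ether beyond one to two weeks, when the stria vascularis almost always develops a nonspecific far-red and near-infrared glow that can exceed the true label. But the stria belongs to the lateral wall, which you are removing before staining. Your pieces will contain none of the tissue that lights up, so this gives you no reason to change solvent or booking. Keep your normal staining controls and count the hair cells as planned.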